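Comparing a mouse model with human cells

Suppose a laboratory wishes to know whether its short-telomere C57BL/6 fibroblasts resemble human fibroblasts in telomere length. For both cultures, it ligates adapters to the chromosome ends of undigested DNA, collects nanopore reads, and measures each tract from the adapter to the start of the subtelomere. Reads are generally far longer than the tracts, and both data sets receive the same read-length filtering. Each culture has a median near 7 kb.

These medians can be compared directly, and they support the conclusion that typical telomere length is similar in the two cultures.

Whether a comparison across species needs adjustment depends on what was measured. A Southern blot sizes whole terminal restriction fragments. After HinfI digestion, these include roughly 10 kb or more of subtelomeric DNA in C57BL/6 mice but only a few kilobases in humans. Equal fragment lengths then conceal considerably shorter mouse telomeres, and each species' offset has to be removed.

In this example, the boundary of the repeats is located in every read, so subtelomeric DNA never enters the measurement. Subtracting an offset would introduce an error. The long reads also limit the tendency of complete-tract measurements to favor short telomeres.

The analysis therefore proceeds in the ordinary way. Report each median with its uncertainty, the number of reads and the filtering rule. Plot both distributions and give the fraction of tracts below 3 kb, since cultures with similar medians can still differ in their shortest telomeres.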